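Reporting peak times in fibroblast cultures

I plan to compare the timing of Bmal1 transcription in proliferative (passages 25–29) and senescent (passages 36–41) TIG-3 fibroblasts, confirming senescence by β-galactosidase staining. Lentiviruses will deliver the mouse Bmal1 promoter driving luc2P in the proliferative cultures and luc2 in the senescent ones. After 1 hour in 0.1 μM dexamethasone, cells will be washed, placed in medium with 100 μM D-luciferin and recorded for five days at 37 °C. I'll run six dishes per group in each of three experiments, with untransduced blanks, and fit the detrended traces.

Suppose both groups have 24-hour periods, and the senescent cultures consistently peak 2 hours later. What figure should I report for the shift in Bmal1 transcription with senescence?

Luminescence follows the amount of active luciferase in the cell, so it lags transcription by a time that depends on how long the enzyme lasts. The luc2P protein carries a PEST degradation sequence and has a half-life of roughly 1 hour, whereas luc2 lasts roughly 3 hours or longer, depending on the cells. The more stable reporter peaks later even when promoter activity is identical.

For a sinusoidal rhythm, the lag from protein turnover is arctan(ω/k)/ω, where ω is 2π/24 hours and k is the decay rate constant. Those approximate half-lives give lags of 1.4 hours for luc2P and 3.2 hours for luc2. The reporters alone would therefore make your senescent cultures peak about 2 hours later, matching both the size and direction of your result.

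You cannot report a figure for the transcriptional shift from this design, because reporter and senescence are completely confounded. Matching 24-hour periods are expected with either reporter, and blanks, detrending and replication will not remove a constant lag. Nor can you subtract my estimate and claim no shift, since the half-lives in these cells are unknown and turnover may change with senescence.

Use the same reporter in both groups, preferably luc2P, and check its decay in each with a cycloheximide chase. Running both constructs in proliferative cells would measure the reporter offset directly. A delay that persists with matched reporters and similar turnover is the figure to report.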